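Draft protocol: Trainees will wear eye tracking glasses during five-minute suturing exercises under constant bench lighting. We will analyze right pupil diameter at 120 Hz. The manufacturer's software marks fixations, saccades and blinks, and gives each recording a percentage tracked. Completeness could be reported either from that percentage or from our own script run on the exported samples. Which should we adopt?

Comments: The percentage comes from a program that also decides which gaps are natural. If it counts those as successful tracking, with no limit on their length, equipment failures can vanish into the total.

This happens with SMI's remote trackers, whose ratio doesn't subtract blinks and whose blinks apparently have no maximum duration. A score of 98% can accompany less than two-thirds coverage in one eye. For your glasses it is only a suspicion, as the software may count blinks as missing. But if a slipped frame registers as one long blink, you would report a full exercise while lacking whole stitches. Adopt the script, which will also settle the question.

1. Before any smoothing, count right-eye samples with a positive diameter and no blink label, and divide by 36,000 for coverage.
2. Find the longest blink in each exercise. Start by excluding those with one over 5,000 ms, and adjust from your own distribution.
3. Plot coverage against the manufacturer's percentage. They should agree closely if blinks count as loss.
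4. Where they diverge, inspect both eyes for long or one-sided "blinks", and report your own coverage figure.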